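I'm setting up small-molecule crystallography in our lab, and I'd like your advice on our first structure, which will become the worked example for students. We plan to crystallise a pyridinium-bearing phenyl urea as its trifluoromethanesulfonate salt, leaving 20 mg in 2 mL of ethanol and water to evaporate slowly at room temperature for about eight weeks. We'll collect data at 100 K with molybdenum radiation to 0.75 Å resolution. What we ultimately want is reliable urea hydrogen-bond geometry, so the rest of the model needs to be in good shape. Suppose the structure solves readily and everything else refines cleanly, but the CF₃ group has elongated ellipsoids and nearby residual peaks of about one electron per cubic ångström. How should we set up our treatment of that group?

Elongated fluorine ellipsoids with nearby peaks of this size usually indicate that the CF₃ group occupies two orientations about the S–C bond. Since triflate may accept the urea hydrogen bonds, however, the alternatives matter.

The whole anion could occupy two positions or be flipped end for end. That should also leave distorted ellipsoids, odd distances or residual peaks around sulfur and oxygen, and these atoms refine cleanly. Twinning, a wrong space group or poor absorption correction would likewise be unlikely to affect only one light-atom group. Partly occupied water is implausible if the peaks lie at C–F bonding distance from carbon.

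Simple libration could stretch the ellipsoids, but at 100 K, peaks of one electron per cubic ångström surviving anisotropic refinement favour a second orientation. They are too large for ordinary bonding density, and data to 0.75 Å should support a restrained split.

The standard two-orientation model is therefore the right treatment. Keep one SO₃ group and a shared carbon, and take the second set of three fluorines from the difference peaks. In SHELXL, place the sets in PART 1 and PART 2 with occupancy codes 21 and −21, so that one free variable keeps their sum at unity. Apply SADI separately to the C–F, F···F and S···F distances across both components, using only F···F pairs within each orientation. Refine the fluorines isotropically at first, then anisotropically with RIGU and SIMU, and report the occupancies and restraints in the CIF.

The residual peaks should fall towards the background level of the map, the ellipsoids should become reasonable, and the urea hydrogen-bond geometry should barely move. Confidence in that outcome is high, although the occupancy ratio cannot be predicted.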